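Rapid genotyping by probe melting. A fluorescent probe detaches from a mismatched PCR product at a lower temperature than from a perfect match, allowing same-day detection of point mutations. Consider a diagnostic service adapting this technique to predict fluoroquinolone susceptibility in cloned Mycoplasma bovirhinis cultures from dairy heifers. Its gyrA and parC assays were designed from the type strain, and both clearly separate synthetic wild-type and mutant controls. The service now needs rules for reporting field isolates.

A melting peak describes only the gene that was amplified. Field isolates frequently possess a second, divergent gene, parC′, and in Japan roughly half of the mutants can be expected to have their Ser80 change there alone. Ordinary parC then melts at the wild-type temperature, and synthetic controls reveal nothing amiss.

The panel therefore needs three separate reactions. Retrieve parC and parC′ from field genomes, and anchor the 3′ ends of each primer pair at flanking bases that distinguish them. Place probes over GyrA codon 83 and codon 80 of each homolog, using Escherichia coli numbering. Verify specificity by sequencing products from a culture carrying both homologs, and sequence shifted peaks, since silent changes also affect melting.

Report low predicted susceptibility when Ser83 is replaced in GyrA and Ser80 is replaced in at least one homolog. Report higher susceptibility only when each homolog present is wild type. If neither amplifies, the run is invalid for that isolate. Measure minimum inhibitory concentrations for other patterns and for a sample of routine calls, since parC′ lacks functional confirmation and its frequency may vary by region.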